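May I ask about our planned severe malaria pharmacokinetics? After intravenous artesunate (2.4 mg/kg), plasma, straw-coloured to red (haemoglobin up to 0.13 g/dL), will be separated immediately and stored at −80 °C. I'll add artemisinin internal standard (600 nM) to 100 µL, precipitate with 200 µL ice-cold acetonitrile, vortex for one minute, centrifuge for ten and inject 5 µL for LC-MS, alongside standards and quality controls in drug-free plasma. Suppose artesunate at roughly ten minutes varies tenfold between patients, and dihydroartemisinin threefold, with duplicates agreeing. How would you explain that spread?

Let's start in the patient. Intravenous artesunate is hydrolysed with a half-life of minutes, so "roughly ten minutes" falls on a steep slope. With a half-life of roughly three minutes, draws five minutes apart differ about threefold. Dihydroartemisinin declines more slowly and should vary less. Timing and metabolism can therefore produce this pattern, although timing alone would need about ten minutes of scatter to give tenfold.

Now we follow a red sample into the tube. Haemoglobin at 0.13 g/dL supplies about 80 µM haem, against 0.6 µM internal standard and analytes in the low micromolar range. All three compounds have an iron-sensitive peroxide bridge. Acetonitrile unfolds haemoglobin and exposes its haem, so the step meant to clean up the sample can start destroying them, during vortexing, centrifugation and the wait for injection. Cooling slows this, but with so much haem we should expect substantial losses in the redder samples.

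Would our controls notice? Standards in clear plasma escape the reaction, and duplicates share the same haemoglobin, so both can look excellent. Artemisinin need not degrade at the same rate as either analyte, so the ratios can be wrong in either direction, reading high wherever the internal standard is lost faster. Since haemolysis can track disease severity, the error could even resemble a clinical relationship.

So we can't report this spread as patient pharmacokinetics. It most likely mixes real timing and metabolic differences with haemolysis-dependent degradation during extraction, in shares that need testing. We should plot absolute internal standard area against haemoglobin, and spike known drug amounts into plasma containing 0 to 0.13 g/dL, reinjecting over several hours. For the study, we should use solid-phase extraction that washes away protein before organic elution, add isotope-labelled artesunate and dihydroartemisinin, include haemolysed quality controls and record exact sampling times.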